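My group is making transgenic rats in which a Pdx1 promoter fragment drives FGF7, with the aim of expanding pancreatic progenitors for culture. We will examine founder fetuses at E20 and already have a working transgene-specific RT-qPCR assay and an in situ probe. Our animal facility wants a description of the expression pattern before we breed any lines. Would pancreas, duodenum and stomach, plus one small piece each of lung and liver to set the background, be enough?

Set the background with nontransgenic littermates, and treat lung and liver as candidates. A factor that maintains progenitors may preserve cells that use a promoter only briefly, so published maps can understate its reach. In mice, Pdx1-driven FGF10 malforms the lung in around half of founders, apparently by this route. FGF7 also signals through FGFR2b, but the outcome with your rat construct is something to test.

First list the foregut derivatives likely to respond, using receptor expression and knockout phenotypes. Stain their wild-type buds for PDX1, with exposures long enough to show weak signal. A blank result at E20 cannot clear an organ.

Then keep those organs from every founder. Above all, sample each lobe separately, since one piece can miss a change limited to another lobe. Note enlargement or sparse terminal branching in the lung, run RT-qPCR on each sample, and hybridize sections from several levels to locate producing cells. Co-stain positive regions for FGF7 and PDX1 to look for abnormal persistence. Report the number of independent founders affected per organ, since repeated involvement implicates the construct.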